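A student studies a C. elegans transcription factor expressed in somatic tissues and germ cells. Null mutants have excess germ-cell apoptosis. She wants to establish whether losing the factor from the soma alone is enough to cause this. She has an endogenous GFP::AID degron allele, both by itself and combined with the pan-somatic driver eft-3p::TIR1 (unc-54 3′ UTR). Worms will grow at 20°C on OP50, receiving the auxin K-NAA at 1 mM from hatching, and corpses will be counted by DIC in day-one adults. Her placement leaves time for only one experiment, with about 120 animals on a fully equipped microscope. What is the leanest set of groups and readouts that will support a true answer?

The claim rests on the word "alone", so each component must be judged by whether it could raise corpse counts without a purely somatic loss. K-NAA brings negligible potassium, but it is a bioactive compound that could affect the worms or their food. The tag could also weaken the factor in every tissue. Degron-only animals on auxin cover both possibilities, making untagged and untreated degron-only groups dispensable.

The driver brings an insertion, a strain background and some auxin-independent degradation. Untreated animals carrying both components show whether these matter. A low count there ties the phenotype to induced depletion, while a high count would weaken that attribution.

More serious is the assumption that the driver acts only in the soma. The eft-3 promoter belongs to a ubiquitously expressed translation factor, and its somatic restriction in a transgene depends on the construct and on germline silencing. A little TIR1 in germ cells could suffice, because it acts catalytically and exposure lasts from hatching. Germline depletion would then reproduce the null phenotype while every control behaved perfectly. Findings on germline depletion with this driver vary between labs, so this is a risk, not an established fault, but extra corpse counts cannot expose it. Fortunately, the allele carries GFP, so she can measure the factor directly in the animals she scores. Pachytene nuclei matter most, and they lie far enough from many gut granules to measure with local background subtraction.

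Finally, somatic sheath cells clear the corpses, so slower engulfment could contribute. That limits claims about mechanism, but does not justify another strain here.

Use three groups of 40: degron plus TIR1 with and without K-NAA, and degron alone with K-NAA. Count corpses blind in stage-matched adults, and quantify somatic and pachytene nuclear GFP in the same animals at fixed settings. Conclude that somatic loss suffices for excess corpses only if counts exceed both controls, somatic GFP falls and germline GFP matches degron-only levels. I would be fairly confident in that result.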